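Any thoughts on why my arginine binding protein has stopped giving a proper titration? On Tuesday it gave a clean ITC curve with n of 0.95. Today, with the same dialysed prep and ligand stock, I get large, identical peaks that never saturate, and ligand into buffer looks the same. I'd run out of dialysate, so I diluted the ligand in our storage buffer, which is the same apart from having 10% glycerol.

The glycerol mismatch is almost certainly the cause. Injecting 10% glycerol, which is over 1 M, into buffer without it gives a large, nearly constant heat of dilution that swamps binding. Your ligand into buffer control shows the same peaks, so there's no reason to suspect the protein.

Make fresh glycerol-free buffer, dialyse the protein against it overnight, and prepare the arginine in that dialysate. To run today, pass the protein through a desalting column and use the same batch of equilibration buffer for the ligand. Check that the ligand and protein solutions agree within about 0.05 pH units, particularly if you use arginine free base, and remeasure the protein concentration.

Wash the syringe and cell thoroughly, then run ligand into buffer first. You should see small, even peaks, after which you can repeat Tuesday's settings. If they're still large, try buffer into buffer: large peaks there point to carryover or an instrument problem, while a quiet trace points to the ligand solution, which I'd remake from solid.

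Don't try to rescue today's data by subtracting the blank, as the background is too large for a reliable fit. Next time, keep 50 mL of the final dialysate for dilutions, rinses and controls.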